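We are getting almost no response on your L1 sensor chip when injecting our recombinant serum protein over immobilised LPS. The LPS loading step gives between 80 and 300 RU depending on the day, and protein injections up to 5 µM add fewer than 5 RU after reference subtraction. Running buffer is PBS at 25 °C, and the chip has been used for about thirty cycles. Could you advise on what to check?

The likeliest problem is too little accessible LPS on the surface. Loading of 80 to 300 RU is low and erratic for an L1 chip, which normally captures several thousand RU of liposomes.

Start by injecting 0.5 mM extruded POPC liposomes. Good capture points to your LPS preparation, while poor capture points to the chip or fluidics. Then work through these causes:

1. LPS is loading poorly. Its charged aggregates, especially those of smooth LPS, attach weakly to the lipophilic anchors. Incorporate 5 to 10 mol% rough LPS into POPC, extrude through 100 nm pores and load at 2 to 5 µL/min until the signal plateaus. Keep smooth LPS if your protein recognises the O-antigen.

2. The chip is fouled or detergent is present. Clean with two one-minute pulses of 20 mM CHAPS or 40 mM octyl glucoside, followed by 2:3 isopropanol and 50 mM NaOH. Flush thoroughly with buffer free of Tween or P20. Replace the chip if POPC capture stays low.

3. Reference binding is cancelling the signal. Serum proteins often stick to bare L1, so inspect the unsubtracted curves. If both rise, coat the reference with POPC alone and check coverage with 0.1 mg/mL BSA, which should add less than about 100 RU.

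4. The protein is inactive or lacks a cofactor. Inject polymyxin B or an antibody to your LPS as a positive control. If that binds, try a fresh, low-endotoxin protein batch, since material from E. coli can arrive already occupied by LPS. If the protein needs calcium, use HEPES-buffered saline with 2 mM calcium chloride, as phosphate precipitates it.

If the response stays flat, immobilise the protein on a CM5 chip and inject LPS, or capture biotinylated LPS on streptavidin. Reversing the assay also helps with lipid transfer proteins, which can strip LPS from the surface, although aggregation means it gives only an apparent affinity.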